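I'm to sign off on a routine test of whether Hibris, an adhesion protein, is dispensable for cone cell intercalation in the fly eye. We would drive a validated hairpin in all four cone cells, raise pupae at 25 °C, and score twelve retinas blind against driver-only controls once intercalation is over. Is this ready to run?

What stops me is that all the rearranging cells get the same treatment. Cells swapping partners probably respond to how their contacts compare in strength, and an even reduction can preserve that ranking. With Hibris lowered across the quartet, I expect little effect, and we would wrongly write "dispensable". Yet lowering it in just the anterior and posterior cells can block up to roughly a third of exchanges.

So it isn't ready, since it never tests a difference between neighbors. I'll add small, marked RNAi clones using the same hairpin, and note the status of each cone cell and both enclosing primary pigment cells. Clusters will be classed by which pair is affected (separating, joining or enclosing), and by whether one or both members are. Each class gets its own failure rate, compared with unaffected clusters in that retina and with the four-cell knockdown.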